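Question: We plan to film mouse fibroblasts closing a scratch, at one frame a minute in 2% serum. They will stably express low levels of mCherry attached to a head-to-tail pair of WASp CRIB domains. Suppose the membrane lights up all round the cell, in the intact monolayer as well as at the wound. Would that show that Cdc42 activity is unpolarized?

Best answer: Your map depends on a recognition domain present twice over. Extra copies can raise affinity for the surrounding surface as well as for the target on it. If your pair grips membrane lipids, which is an untested possibility, an even glow could bury a real front-to-back gradient.

You couldn't conclude that yet. In HeLa cells, this tandem arrangement coats the plasma membrane without stimulation, even from a weak promoter. For fibroblasts that remains a suspicion. Before making stable lines, compare resting cells expressing your construct, free mCherry, CRIB–mCherry–CRIB, and dimericTomato with one CRIB. The last two partly reduce the rim in HeLa and outperform a single domain. A much stronger rim with your construct would implicate its architecture. Film with a design that has little resting rim and relocates when you activate Cdc42 by recruiting ITSN1's catalytic region.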